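To detect altered splicing, exon arrays correct each exon's change for that of its whole gene. If the two are summarised by mismatched algorithms, the gene's change is overstated, probably through a preference for bright probes, and false splicing events appear.

Western blots similarly correct phosphorylated AKT for total AKT. Long exposure to ATP-competitive inhibitors can lower the total, for unknown reasons, and inflate the quotient. Both corrections assume behaviour that the reference doesn't show.

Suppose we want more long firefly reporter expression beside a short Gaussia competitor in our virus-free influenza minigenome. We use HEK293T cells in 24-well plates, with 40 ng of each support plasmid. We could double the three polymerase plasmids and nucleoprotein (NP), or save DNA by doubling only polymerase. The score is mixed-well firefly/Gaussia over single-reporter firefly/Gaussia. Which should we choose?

Our single-reporter correction is as changeable as the gene estimate or total AKT. If firefly alone declines, both options can score well although only one gives more light.

Here, polymerase alone lowers expression, especially firefly, probably by leaving too little NP, while the score suggests relief. Recalculating cannot repair that loss. Rescue takes both, so double all four.

1. Pilot 80 ng of each plasmid against baseline, doubled NP and doubled polymerase, equalising total DNA.
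2. Run each reporter alone and both together in every condition.
3. Divide each raw signal by its corresponding baseline.
4. Adopt the recipe only if raw firefly rises in the mixed wells.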